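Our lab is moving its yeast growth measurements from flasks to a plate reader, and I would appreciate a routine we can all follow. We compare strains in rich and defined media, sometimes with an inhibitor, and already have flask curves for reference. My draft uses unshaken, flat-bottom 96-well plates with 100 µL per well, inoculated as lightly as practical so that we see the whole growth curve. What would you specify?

Build the routine around getting an even sheet of cells across each well bottom. A very light inoculum defeats this, because settled yeast multiply into islands. The instrument samples a limited area, and replicates diverge according to where those islands sit, even when starting cell numbers are nearly equal.

1. Dilute log-phase cultures to a final OD600 around 0.01, as measured on a standard spectrophotometer. Distrust 0.001 or less until you have tested it.
2. Fill wells to 200 µL. For inhibitors, combine equal volumes of twofold-concentrated cells and compound with three to six gentle strokes.
3. Read every 15–30 minutes without agitation.
4. Look underneath the next day. Separate colonies mean you need more cells, mounds mean more liquid or fewer reads, and bare centers mean gentler, more complete mixing.

These numbers rest on limited evidence. Before fixing them, try a range of inocula in four or more wells each, and choose the smallest that yields both a continuous sheet and agreeing curves. Check any oxygen-dependent phenotype against shaken flasks, since static wells may not suit it.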